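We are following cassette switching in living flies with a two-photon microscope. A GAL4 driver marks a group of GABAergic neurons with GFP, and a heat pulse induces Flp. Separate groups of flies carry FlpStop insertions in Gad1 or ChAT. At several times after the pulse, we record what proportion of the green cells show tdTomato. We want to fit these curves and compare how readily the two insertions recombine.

Each red cell in these images has passed through two stages. Flp has inverted its cassette, and GAL4 has then driven transcription from within the host gene. Let I be the inverted fraction and A the fraction of inverted cells able to express the reporter. Once the fluorescent protein has accumulated, the plateau is:

F = double-positive cells / green cells = I × A.

Since A cannot exceed one, I is at least F. Comparing plateaus compares inversion only if both loci have the same A. However, A may fall to zero in cells that silence the host gene, producing a flat curve whatever Flp did.

Assign expectations before fitting. These neurons express Gad1, so that insertion should label. If staining shows that they lack ChAT, its insertion may remain dark indefinitely. Cross any dark allele to nSyb-GAL4 with UAS-Flp. If it labels other neurons, and Gad1 labels yours, the components work and the zero belongs to that pairing.

Silencing is inferred from just two loci in another cell type. Measure I by orientation-specific PCR on sorted cells before claiming a recombination difference.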